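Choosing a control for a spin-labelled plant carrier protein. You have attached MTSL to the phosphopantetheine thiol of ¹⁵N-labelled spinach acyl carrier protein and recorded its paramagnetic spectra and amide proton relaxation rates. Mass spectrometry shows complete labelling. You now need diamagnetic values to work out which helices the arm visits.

Most people would label another batch with ATSL. On this flexible arm, however, that small chemical change can restrict motion and create two long-lived states, doubling the most informative peaks despite a single mass. Using one component inflates intensity ratios and overestimates distances.

Instead, finish all paramagnetic measurements, then add fivefold excess ascorbic acid to that same sample. Incubate for two hours at 25 °C, recheck the pH, and remeasure once recovered peaks stop growing. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Evidence for the doubling is limited, so check your reference against the holo spectrum for single peaks.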